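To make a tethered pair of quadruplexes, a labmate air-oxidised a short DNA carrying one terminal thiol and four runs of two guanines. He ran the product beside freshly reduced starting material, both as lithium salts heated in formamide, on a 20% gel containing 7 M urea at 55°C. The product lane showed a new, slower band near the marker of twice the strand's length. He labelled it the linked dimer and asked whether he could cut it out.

Go ahead and excise the band as the linked dimer. The ordinary reading, that a slower band contains a longer molecule, is appropriate for this gel.

Slow bands from such DNA become ambiguous when the strands remain folded during electrophoresis, as they do in cold native gels containing potassium. Under those conditions, the path of the loops can hold a single two-tetrad strand slightly behind its unfolded counterpart, in the region where assemblies of several strands also travel. Position then cannot reveal how many strands are present.

Here, however, the separation was denaturing. The DNA was heated in formamide and run through hot urea, with a counterion that gives quadruplexes little support. A two-tetrad fold will not survive that treatment, so there is no loop topology to alter its speed. Mobility mainly reflects chain length, and a band that appears after oxidation at about double the length is what disulfide formation predicts. He can elute and desalt it as usual, keeping reducing agents out of the buffers to preserve the tether.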